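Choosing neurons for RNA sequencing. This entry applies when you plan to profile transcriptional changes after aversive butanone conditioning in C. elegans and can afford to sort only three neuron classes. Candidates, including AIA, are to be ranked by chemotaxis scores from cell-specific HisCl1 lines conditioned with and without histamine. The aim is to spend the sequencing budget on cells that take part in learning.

1. Do not rank AIA by its specific line. Short ins-1 and ttx-3 intron 7 drivers leave learning intact on histamine, so that ranking would discard a relevant cell.
2. Add gcy-28d::HisCl1 and record its expression. Silencing with this broader driver almost eliminates learning.
3. Condition for 90 minutes without food in 1 mM butanone and 10 mM histamine. Wash and test without histamine, so that silencing covers training only.
4. Run no-odor and no-histamine groups. The line must learn normally without the drug and remain attracted after the drug alone, or its defect is uninterpretable.
5. In the broad line, express sense and antisense HisCl1 from the long ins-1 promoter, using equal plasmid concentrations. This is the decisive step, because it releases AIA from silencing and so tests its share in the defect.
6. Target coexpressed GFP the same way to reveal RNA spread, remembering that knockdown in faint cells such as ASI can go unseen.
7. If learning returns despite histamine, give AIA a place on the sorting shortlist.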